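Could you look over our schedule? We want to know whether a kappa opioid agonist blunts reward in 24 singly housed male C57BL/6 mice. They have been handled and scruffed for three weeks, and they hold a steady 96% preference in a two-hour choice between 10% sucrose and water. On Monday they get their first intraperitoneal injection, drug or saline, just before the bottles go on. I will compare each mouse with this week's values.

Postpone Monday's dosing by about two weeks. Even in handled mice, an unfamiliar saline injection can raise water drinking, lowering preference while sucrose intake barely moves. That would resemble blunted reward.

Inject saline just before sessions every day until dosing, since the response can persist with alternate-day injections. Judge readiness by water intake on injected days. Three consecutive sessions with water and preference inside their uninjected ranges is a sensible, though unvalidated, criterion. Use those sessions as your baseline, keep the saline group, and examine both volumes before interpreting preference.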